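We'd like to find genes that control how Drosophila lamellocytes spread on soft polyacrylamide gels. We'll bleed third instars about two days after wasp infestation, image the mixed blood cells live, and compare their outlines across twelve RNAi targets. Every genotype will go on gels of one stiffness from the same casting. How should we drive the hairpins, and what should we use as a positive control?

Variation between gels is the first thing a reviewer would raise, but your shared casting keeps it from favouring any genotype.

Think instead about how young these cells are. Stopping production of a protein leaves the existing pool to run down, and in a newly formed cell there has probably been too little time unless silencing began in its precursor. A lamellocyte marker driver such as atilla-Gal4 comes on only during differentiation, so you could see normal spreading and discard a useful gene.

I recommend Tep4-Gal4, ideally carrying UAS-Lifeact-GFP for live outlines. People overlook it as a progenitor driver, yet it is active in lamellocytes, outshines atilla-Gal4 in reporter signal, and depletes protein there while sparing the plasmatocytes beside them.

For your control, take frl, Rac2 or Cdc42 RNAi. These give stellate lamellocytes on glass, whereas WAVE or Arp2/3 knockdown leaves them looking normal. Gels could change either outcome, so split a first bleed between gel and glass coated with 0.5 mg/ml concanavalin A, and allow an hour for spreading. Stellate cells on glass would confirm the knockdown. Keep whichever of the three also differs clearly from luciferase RNAi on your gel.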